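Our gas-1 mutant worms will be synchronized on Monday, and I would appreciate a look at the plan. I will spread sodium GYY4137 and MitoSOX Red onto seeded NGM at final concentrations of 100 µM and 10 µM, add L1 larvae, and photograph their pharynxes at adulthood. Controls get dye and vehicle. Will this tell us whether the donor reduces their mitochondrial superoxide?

MitoSOX brightness depends on available working dye as well as superoxide. GYY4137 can quench it on shared plates, making worms misleadingly dark. Pilot growing them without dye, washing three times in M9, and staining both groups on identical donor-free 10 µM MitoSOX plates.

Evidence is limited, so first compare wormless plates, then buffer containing xanthine and xanthine oxidase. Calculate (dye with donor − donor alone) / (dye with vehicle − vehicle alone). Values below one beyond replicate variation indicate interference. Confirm any decrease in worms with an independent redox sensor.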